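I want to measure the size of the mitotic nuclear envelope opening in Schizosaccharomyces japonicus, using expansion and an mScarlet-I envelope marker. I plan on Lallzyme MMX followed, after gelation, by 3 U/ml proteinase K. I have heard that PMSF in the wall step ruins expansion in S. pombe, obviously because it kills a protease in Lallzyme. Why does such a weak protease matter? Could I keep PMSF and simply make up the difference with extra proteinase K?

The effect is firmer than the explanation. With minimal proteinase K, PMSF in the Lallzyme step does leave pombe cells unexpanded, incompletely expanded or distorted. Lallzyme also has weak protease activity, and reducing proteinase K causes the same failures, so losing even a little proteolysis is the best bet. Still, poorer wall removal under PMSF treatment would fit too, in which case extra proteinase K might not rescue you.

Uneven swelling would corrupt the size of any envelope opening, and japonicus needs its own titration. Treat one fixed batch with plain Lallzyme, initially for two hours at 30°C, working out the amount for your lot. Digest the gels for 30 minutes at 37°C with 3 U/ml proteinase K or a higher dose, using casein-assayed units. Check that interphase nuclei enlarge evenly.

For brightness, skip Triton before wall removal but include 0.2% with proteinase K. Then add 0.05% fresh glutathione at gelation and see how much your marker retains. Leave PMSF out, and size the openings at the lowest dose that gives uniform expansion.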